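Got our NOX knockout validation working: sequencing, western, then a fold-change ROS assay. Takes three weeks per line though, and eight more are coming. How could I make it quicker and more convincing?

Run the eight lines as one or two batches, and replace fold change with absolute ROS rates plus a rescue. Batching saves the most time, while the rescue adds the most credibility.

When you first split each clone, make sister plates for DNA, protein and ROS so the tests overlap. PCR from crude lysate and analyze Sanger traces with ICE or TIDE, or use barcoded amplicon sequencing to resolve individual alleles. Drop anything with wild-type or in-frame alleles before expanding it. Once you have enough cells, validation should take roughly a week to ten days per batch. If the lines are still to be made, Cas9 ribonucleoprotein pools with about 90% knockout can spare you cloning, although clones are better when you need a complete null.

For ROS, report blank-subtracted rates per cell, both basal and stimulated, with parental and control-edited cells on every plate. Setting each line to its own baseline can hide a knockout that has lost its stimulated rise but makes more ROS at rest. Use Amplex Red with a catalase control and standard curve for hydrogen peroxide, or SOD-inhibitable cytochrome c reduction for abundant superoxide. Match the stimulus to the isoform, such as PMA for NOX2 or ionomycin for NOX5 and the DUOXes. NOX4 is constitutively active, so compare basal or expression-induced output. Three independent runs can fit into a week.

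Keep the western only if the band disappears in a known knockout and appears with overexpression, because many NOX antibodies are unreliable. Otherwise, use targeted mass spectrometry or rely on genotype and function. Add qPCR for the other NOX isoforms to look for compensation, remembering that frameshifted target mRNA can persist. Include partner subunits, especially CYBA (p22phox, shared by NOX1 to NOX4), because a remaining oxidase may become more active without its own mRNA changing, as NOX1 can after NOX4 loss. This varies between cell types, so if a line's basal ROS is high, check by blotting for p22phox and transiently silencing the remaining isoform before interpreting a preserved phenotype.

For the lines carrying your main conclusions, show the same result with two independent guides, then restore ROS with a guide-resistant cDNA, ideally alongside a catalytically inactive version. Build those constructs now, and freeze early-passage vials of every candidate so that a failed clone doesn't send you back to the start.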